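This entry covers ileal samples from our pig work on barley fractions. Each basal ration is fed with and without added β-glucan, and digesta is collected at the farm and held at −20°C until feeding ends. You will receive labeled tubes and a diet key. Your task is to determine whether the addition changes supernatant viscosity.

1. Thaw, mix and reserve some digesta. Spin the rest for 10 minutes at 12,000 × g to remove particles.
2. Prepare two aliquots of supernatant. **Never rely on the thawed reading alone, because freezing can mask essentially all of the β-glucan response.**
3. Seal one aliquot against evaporation, **heat it at 80°C for 10 minutes**, mix and cool. This is thought to redissolve aggregates, although direct evidence is lacking.
4. Process controls identically, since their viscosity also climbs, to around double.
5. Measure both aliquots at 20°C and 129 s⁻¹ so that they are comparable. Select the cone carefully, as increases can exceed a hundredfold.
6. Record both values and subtract heated control from heated treatment within each ration, because responses depend on the ration. Use log-transformed data for tests, as the spread is wide.
7. Label heated results as recoverable thickening capacity, since gut viscosity may differ. When fresh readings are obtainable, estimate recovery as stored divided by fresh.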